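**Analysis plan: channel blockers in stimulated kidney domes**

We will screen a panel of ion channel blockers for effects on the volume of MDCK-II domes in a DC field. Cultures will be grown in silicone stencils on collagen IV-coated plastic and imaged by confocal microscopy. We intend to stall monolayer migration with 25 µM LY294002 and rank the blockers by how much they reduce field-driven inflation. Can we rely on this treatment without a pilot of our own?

Yes. These are the cells, substrate and inhibitor for which the response is established. Untreated domes deflate in the field as the monolayer migrates, whereas domes in regions stalled by LY294002 inflate. Scoring untreated deflation would leave outward transport indistinguishable from leakage and collapse.

**Treatment.** Stencils can absorb the inhibitor and will be removed first. Screening cultures will receive 25 µM LY294002 for 60 minutes at 37 °C, followed by perfusion at that concentration. We will not use 50 µM, at which migration reverses.

**Groups.** Each blocker and its vehicle will be run with the field on and off, all in LY294002. The unstimulated groups supply the drug-only comparison and belong in every batch.

**Acquisition.** Initial settings will be 7.5 V/cm, about 1.1 mA/mm², for four hours, between a one-hour baseline and a three-hour recovery. Stacks of 1 µm slices, collected at ten-minute intervals, will include the adjacent monolayer.

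**Inclusion.** An analyst with no access to volumes will admit only domes in nearly stationary regions. Persistent migration will prompt a dose adjustment. Stationary domes that deflate will stay in the dataset and prompt a leak test.

**Calculation.** For each dome, R is the volume at the end of the stimulation period divided by mean baseline volume, minus one. For each treatment:

E = mean R with field − mean R without field

A blocker's score is E for vehicle minus E for that blocker, with independent cultures as replicates. Where stimulated and unstimulated domes swell equally, no inflation will be attributed to the field.

**Reporting.** LY294002 may affect more than migration, so the scores will not be used to assign a transport direction to untreated domes. We will proceed directly to the screen and report hits as modifiers of the volume response under PI3K inhibition.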